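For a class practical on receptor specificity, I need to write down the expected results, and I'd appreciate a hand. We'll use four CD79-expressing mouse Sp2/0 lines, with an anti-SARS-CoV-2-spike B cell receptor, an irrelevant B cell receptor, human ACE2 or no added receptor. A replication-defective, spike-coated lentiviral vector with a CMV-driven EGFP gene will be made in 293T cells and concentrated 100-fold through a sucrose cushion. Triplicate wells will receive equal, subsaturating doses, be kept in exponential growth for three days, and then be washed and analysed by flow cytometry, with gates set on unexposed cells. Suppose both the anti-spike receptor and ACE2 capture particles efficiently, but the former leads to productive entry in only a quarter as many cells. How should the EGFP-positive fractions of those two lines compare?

The CMV promoter also drives EGFP in the 293T producer cells, so the concentrated particles can carry ready-made fluorescent protein. Since both lines capture particles efficiently, could that make them look equally positive?

It could contribute in the first hours, but is very unlikely to at three days. The dose is subsaturating, each particle carries little EGFP, and captured protein is degraded and shared among daughter cells. Growing Sp2/0 cells should divide roughly four or five times, diluting it about 15- to 30-fold before counting any degradation. Transduced cells, meanwhile, inherit the integrated gene and keep making EGFP, so they should form a much brighter population.

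The anti-spike receptor line should therefore have about one quarter of the EGFP-positive fraction of the ACE2 line. For example, if 20% of ACE2 cells are positive, expect about 5% with the anti-spike receptor. The irrelevant-receptor and no-receptor lines should stay near background. Equal capture gives unequal fluorescence because this readout reports productive entry.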